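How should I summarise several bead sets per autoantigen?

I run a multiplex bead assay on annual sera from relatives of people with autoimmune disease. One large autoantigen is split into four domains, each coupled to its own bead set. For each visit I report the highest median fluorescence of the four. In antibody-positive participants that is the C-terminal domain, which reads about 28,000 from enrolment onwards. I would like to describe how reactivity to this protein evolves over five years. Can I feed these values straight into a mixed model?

Your C-terminal domain is already high at enrolment and stays there, possibly at saturation. The maximum therefore cannot show changes in the other three, however consistent the winner looks.

First correlate the log signals across visits for each pair of domains within each person, average the correlations, and plot the domains over time. If the others change beneath a flat leader, model the mean of all four log signals, including the C-terminal one. Averaging only reduces the masking, so show the separate curves too. Not every antigen behaves this way, which is why the check comes first.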